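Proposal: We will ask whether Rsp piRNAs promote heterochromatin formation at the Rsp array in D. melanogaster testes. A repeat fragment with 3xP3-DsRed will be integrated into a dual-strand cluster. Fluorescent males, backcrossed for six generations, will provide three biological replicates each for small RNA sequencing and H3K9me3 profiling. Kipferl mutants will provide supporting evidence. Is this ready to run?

Review: The device used to find the transformants will still be present when they are assayed, and it is an active transcription unit inside heterochromatin. Such a unit may redirect neighbouring transcripts into products that sequence normally but do little. This explanation is untested, and interference is known for just one construct in one cluster. Here, however, unchanged H3K9me3 in DsRed males would be read as showing that extra piRNAs have no effect on the array, when the cassette might be responsible.

I request two revisions before you start. A strong marker promoter can mask an insert's activity even with overexpression verified in the same genotype, so add a marker-free allele and rest the conclusion on it. Use Cre if the cassette has flanking loxP sites, then cross Cre out. Otherwise, delete it by editing or rebuild. Verify the product by PCR, and run both assays on parental, marked and marker-free males.

Keep the Kipferl arm, since raising RNAs from their own locus is valuable, but test its premise. Neither ovary data nor increased transcripts by RT-qPCR establishes more piRNAs in testes. Cite it as support only after replicated small RNA sequencing shows that increase in the genotype being profiled.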